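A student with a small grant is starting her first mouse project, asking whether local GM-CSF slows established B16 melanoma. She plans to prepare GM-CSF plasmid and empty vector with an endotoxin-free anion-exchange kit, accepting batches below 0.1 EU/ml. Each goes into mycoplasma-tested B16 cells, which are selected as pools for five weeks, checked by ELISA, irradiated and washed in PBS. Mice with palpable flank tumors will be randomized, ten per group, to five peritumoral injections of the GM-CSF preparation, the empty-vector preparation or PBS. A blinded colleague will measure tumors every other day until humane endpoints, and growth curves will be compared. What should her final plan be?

What the mice will receive is washed, irradiated B16 cells, five weeks removed from transfection. Endotoxin or bacterial DNA could confound a direct plasmid injection, but here the plasmid starts clean and any carryover will be diluted through many medium changes. Further purification or testing would add little.

Irradiated tumor cells can themselves stimulate immunity, as can residual serum proteins, the selection marker and repeated needling. The empty-vector preparation shares all of these, so comparison with it isolates the contribution of GM-CSF, while PBS shows what the cells do alone. Using pools makes it unlikely that one peculiar clone will explain a difference. Expression can fade during selection, but the ELISA comes afterwards and would catch that. Irradiation at the usual doses stops division while leaving cells secreting for days, and five injections renew the supply.

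The more plausible risk is a small effect. Established B16 grows quickly and is poorly immunogenic, so tumors may reach their endpoints before a useful response develops. Ten mice per group should reveal substantial slowing, though a modest delay could well be missed. Treating earlier or adding a checkpoint antibody might improve the odds of a response, but either would change the question she is asking. A null result would apply to this dose and schedule, and a positive one to GM-CSF delivered alongside tumor antigen. Randomization once tumors are palpable and blinded measurement already address the likeliest sources of bias.

She should carry out the experiment as planned, with the growth curves of the GM-CSF and empty-vector groups providing the answer to her question.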